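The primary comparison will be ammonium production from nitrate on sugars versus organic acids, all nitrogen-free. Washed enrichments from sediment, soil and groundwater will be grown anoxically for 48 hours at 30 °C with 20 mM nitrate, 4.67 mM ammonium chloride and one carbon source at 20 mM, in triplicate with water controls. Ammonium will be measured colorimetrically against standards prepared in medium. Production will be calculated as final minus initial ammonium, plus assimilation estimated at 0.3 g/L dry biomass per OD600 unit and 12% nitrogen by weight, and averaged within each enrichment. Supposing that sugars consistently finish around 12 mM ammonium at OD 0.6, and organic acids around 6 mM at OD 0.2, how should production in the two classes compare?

I'll check first how much rests on the biomass correction. Each OD unit represents 36 mg/L nitrogen, or about 2.6 mM. Sugars therefore give 7.3 mM net ammonium plus 1.5 mM assimilated, while organic acids give 1.3 plus 0.5 mM. The correction contributes only 1 mM of a 7 mM gap, so even a twofold error, perhaps from storage polymers inflating OD, cannot reverse the ranking.

What else might the ingredients do? The carbon sources contain no nitrogen, washing removes most carryover, and standards in medium cover its background effects. Consuming organic acid salts does raise pH, which could drive off ammonia. Closing the gap, however, would require losing about 7 mM, over half the ammonium those cultures would then have held. That is implausible over 48 hours in buffered medium near neutrality.

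I would expect about 8.9 mM production on sugars against 1.8 mM on organic acids, or roughly fivefold more, corresponding to about 44% and 9% of the supplied nitrate. The exact ratio is less secure than the direction because its denominator is small. I would describe this as production at equal substrate molarity, since sugars generally supply more electrons per molecule.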